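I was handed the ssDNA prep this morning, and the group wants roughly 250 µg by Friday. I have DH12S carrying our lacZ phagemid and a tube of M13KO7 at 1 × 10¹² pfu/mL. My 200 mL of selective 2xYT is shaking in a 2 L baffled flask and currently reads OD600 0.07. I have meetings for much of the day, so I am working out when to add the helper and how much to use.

The obvious move is to add helper now and let the infected cells multiply while I am away. But that assumes their daughters keep secreting particles, which I cannot count on with this strain and helper. My yield will follow the number of cells I infect at the start, so going now would leave me with several-fold less.

Could I pour in more phage? That would not give me more cells to infect. Could I infect a tube and expand it tonight? That might leave me with nothing.

I will slip out to take readings and wait for 0.6. For four phage per cell, I need 4 × 0.6 × 8 × 10⁸ × 200, or about 3.8 × 10¹¹ pfu, which is 380 µL. The flask then gets half an hour still, ninety minutes shaking, and kanamycin at 75 µg/mL before shaking overnight at the same volume.

Not every lab sees this effect. I will infect a small aliquot now at the same ratio and compare particle DNA from equal volumes on tomorrow's gel.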